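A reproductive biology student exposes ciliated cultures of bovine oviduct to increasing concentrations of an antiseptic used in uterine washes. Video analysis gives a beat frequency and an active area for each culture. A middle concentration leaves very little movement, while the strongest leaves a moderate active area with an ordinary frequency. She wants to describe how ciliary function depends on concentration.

**Does that moderate area validate the frequency?**

No. Both come from the same pixel fluctuations and can rebound in largely dead tissue.

**What must she establish before fitting?**

She must establish survival in each filmed culture, using resazurin corroborated by lactate dehydrogenase release or histology. Half the matched vehicle signal, after blank subtraction, is an unvalidated starting cutoff to check against pilot sections.

**Which cultures enter the curves?**

Only survivors enter, including those with little active area. Frequency also requires visible beating above noise. She reports destroyed cultures separately as cytotoxic.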